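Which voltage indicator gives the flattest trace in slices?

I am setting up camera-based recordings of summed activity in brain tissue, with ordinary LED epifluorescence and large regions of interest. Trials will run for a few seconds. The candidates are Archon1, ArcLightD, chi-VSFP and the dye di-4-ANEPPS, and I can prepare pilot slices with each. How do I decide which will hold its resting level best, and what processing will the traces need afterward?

The usual first move is to look up photostability and pick Archon1. On your setup, that could select the worst drifter. Its reputation was earned in individual cells under strong red laser excitation. An LED drives it weakly, and a large region includes all the tissue's fluorescence. Fading autofluorescence might therefore set the slope, though that remains a hypothesis.

Be prepared for Archon1 slices to look dim and shed several percent in three seconds, with ArcLightD nearer two percent and the other two nearer one. There is little evidence behind that ordering, and lasers, single-cell measurements or different expression levels could alter it. Use your pilot slices to settle it.

1. In every field, take trials with no stimulus, keeping the illumination and duration identical to the stimulated trials. Keep one aside for checking.
2. On unfiltered traces, calculate percentage loss as 100 × (F_start − F_end) / F_start. This is the number to rank by. Also report resting brightness and F_start − F_end, since dimness alone can inflate a percentage.
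3. Record unlabeled slices through each filter set to estimate the background's share of both brightness and fading.
4. Calculate (stimulated trace − unstimulated trace) / resting fluorescence. Alternatively, fit an exponential to the stretches outside the responses and subtract that. Leave wide gaps for the tails. Population responses take roughly 150 ms to drop to about a third of peak, and around twice as long with ArcLightD, so exclude several times those intervals.
5. Apply the same correction to the trial you kept aside. It should be flat. Do not trust a slow feature, including an apparent hyperpolarization, unless it exceeds what is left over.

Finally, compare evoked amplitudes as a separate question. Archon1 may give the biggest responses of the three proteins even while drifting by more than their height on every trial.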